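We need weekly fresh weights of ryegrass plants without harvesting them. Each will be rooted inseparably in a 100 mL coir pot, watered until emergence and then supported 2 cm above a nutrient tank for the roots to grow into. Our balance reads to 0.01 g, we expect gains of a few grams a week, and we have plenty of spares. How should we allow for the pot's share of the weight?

Any subtraction depends on the tare being predictable, and yours is an absorbent body with fibres dangling from it into liquid. Wet fibres close up like the hairs of a paintbrush, forming passages through which water rises. Ryegrass has many fine roots that could act this way, and water entering the coir would be recorded as growth.

For chrysanthemums in peat, three or more roots joined across 1–2 cm can mean over 70% water by volume, against under 30% in some pots before crossing. A similar shift in your coir, which needs checking, would add 40 g and swamp a week's gain. Lifting pots to weigh them can itself create the bundles.

Avoid a single fixed tare. Handle the spares exactly like the measured plants, and before each weighing classify all pots in place as having no roots in solution, separate roots or a continuous wet bundle. Sacrifice spares from each class and oven-dry coir from them to estimate its water, starting soon after transfer and repeating as roots establish. Use class-specific tares only if the scatter within a class is well below the growth you want to detect. Otherwise, weigh shoots cut from the spares.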